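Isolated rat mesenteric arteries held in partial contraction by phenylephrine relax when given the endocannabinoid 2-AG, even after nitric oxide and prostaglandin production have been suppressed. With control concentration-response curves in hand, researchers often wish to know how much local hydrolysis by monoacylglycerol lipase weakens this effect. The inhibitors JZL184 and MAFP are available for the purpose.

The usual approach is to borrow a concentration of 1–10 µM from biochemical assays to guarantee blockade, but that much inhibitor may relax an intact artery unaided. The lost tone then looks like a stronger 2-AG response or leaves too little contraction to study. More phenylephrine can repair the trace without repairing the comparison.

Let the vessel's tolerance set the dose. Allow 40 minutes with JZL184 at 300 nM or MAFP at 30 nM. Their covalent action accumulates sufficiently in that time to potentiate 2-AG. Because evidence for the upper limits is sparse, run each drug alone against vehicle in contracted segments for the whole assay period, and go lower if it reduces tension.

Next, raise 2-AG stepwise from 1 nM to 10 µM. Divide each fall in tension by the phenylephrine-induced tension and multiply by 100. Compare curve areas, or pEC50 values when maxima are reached. Both inhibitors should strengthen the response while leaving that to anandamide alone. A negative result calls for longer exposure or a direct assay of hydrolysis before any increase in dose.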